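Would more replicates rescue a stimulus that is too weak? Embryonic neurons of one type avoid stripes of a guidance protein, while a second type spreads evenly over them. Counting more dishes would confirm that apparent indifference, yet with fivefold more protein the second type collects on the stripes.

The membrane-linking complex CORVET likewise seems idle on artificial vesicles that satisfy its relative HOPS. It works when a signalling lipid is raised to about a tenth of the total, in a suitable background mixture. In each case, one responder's requirement was assumed to serve another.

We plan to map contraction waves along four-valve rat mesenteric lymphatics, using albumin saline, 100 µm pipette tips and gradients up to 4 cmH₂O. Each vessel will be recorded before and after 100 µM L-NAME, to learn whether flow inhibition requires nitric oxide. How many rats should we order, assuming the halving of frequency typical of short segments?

The calculation carries an effect size over to a different preparation. If the input falls below that preparation's threshold, the effect nearly vanishes, and repetition only measures background more precisely.

- The gradient matches the stripe coating or lipid content.
- Short segments match the repelled neurons or HOPS.
- Long segments match the second neurons or CORVET, probably because their resistance reduces shear.

The rats would therefore be spent on blocking a response that is hardly there. Unlike in those cases, simply turning up the input is an unproven remedy.

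Budget for two groups. Healthy segments with three or four valves rarely show inhibition in this saline, so give the mapping group 1 mM luminal L-arginine, with which most do, and report their responses as enhanced. Arginine often defeats 100 µM L-NAME, so assign blockade to separate, unsupplemented two-valve segments, most of which respond unaided. Pilot both groups, and calculate numbers from each one's own effect and scatter.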